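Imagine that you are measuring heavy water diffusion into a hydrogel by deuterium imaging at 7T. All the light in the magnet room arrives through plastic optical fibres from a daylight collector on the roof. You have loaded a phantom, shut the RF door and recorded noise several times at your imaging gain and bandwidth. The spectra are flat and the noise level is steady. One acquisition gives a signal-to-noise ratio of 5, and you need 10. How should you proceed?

Average four acquisitions, because signal-to-noise grows with the square root of their number, and you want to double it. Now, in a room with electric lighting, you would first check the noise with the lighting breaker off. Lamp drivers can remain powered after normal switching and interfere at the deuterium frequency whether the room is bright or dark. But this room gets daylight through plastic fibres. It has no lamp drivers or lighting supply to isolate. Take your measured noise as the baseline and go ahead with the gel.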